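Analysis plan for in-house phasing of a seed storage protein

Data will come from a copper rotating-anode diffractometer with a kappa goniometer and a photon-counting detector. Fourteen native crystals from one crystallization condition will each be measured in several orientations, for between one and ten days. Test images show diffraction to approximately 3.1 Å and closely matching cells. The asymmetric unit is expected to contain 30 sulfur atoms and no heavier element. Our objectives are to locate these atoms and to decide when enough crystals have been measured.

A quick conventional merge could lead us to declare good crystals useless and spend weeks replacing them. At the copper wavelength, sulfur produces Bijvoet differences of around 1% or less, and residual scaling error can conceal these at any multiplicity.

All decisions will therefore be based on a phenix.scale_and_merge run, which applies local scaling and anomalous weighting. Its input will be every consistently indexed, unmerged sweep, with Friedel mates separate and minimum_datafile_fraction set below our smallest-to-largest ratio of observation counts. Poor individual anomalous correlation will not be grounds for exclusion. Cell-based subsets will also be merged in Phenix and adopted only if clearly superior.

Our working targets are several hundredfold multiplicity, overall I/σ well beyond 100 and half-set anomalous correlation near 0.6 or above. Further low-dose collection will follow only if this merge shows weak signal. SHELXD will run for up to 10,000 trials, cut where d″/σ reaches 1.3–1.4, and any distinct high-scoring group will be tested by density modification.

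Because this guidance derives from a single protein, we will evaluate AIMLESS and XSCALE merges alongside it.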